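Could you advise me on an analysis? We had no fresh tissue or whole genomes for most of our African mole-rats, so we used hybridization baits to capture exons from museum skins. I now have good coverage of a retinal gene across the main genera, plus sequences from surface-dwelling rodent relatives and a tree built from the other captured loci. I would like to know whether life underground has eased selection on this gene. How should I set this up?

The usual first move is to mark every mole-rat branch as test in RELAX and read off K, with values below 1 indicating relaxation and values above 1 indicating intensification. Run that, but hold off interpreting it. Whether sequences come from baits or genomes, a shared K lets one lineage dominate. You could get significant intensification even though another equally subterranean lineage has lost constraint.

Start by verifying apparent inactivating mutations in the reads, since damage in old DNA can mimic stops. Map the real ones and mask those codons. Then fix your subclades from the deepest reliable splits, keeping more than a few short branches in each.

The essential step is to test each subclade with its internal branches against one explicitly named set of surface relatives. Leave the other mole-rats unlabelled, and adjust for multiple tests.

If the K estimates point the same way, keep the overall summary. If they oppose each other, present them separately and rerun the pooled test without the suspected driver. A nonsignificant lineage remains undecided, and a relaxed gene may still function.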